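Skimming, I would have called these mice cured. They carry two mutant copies of the stress-response gene eIF2α, plus an added normal copy, and look healthy. Yet a normally survivable cellular stress can kill them, probably because the added gene supplies enough protein only for quiet times.

Then I read about zebrafish. Certain mutants hug the bottom of an exposed tank but swim normally inside a recording chamber, possibly because it shelters them. In both animals, an undemanding test conceals a real difference.

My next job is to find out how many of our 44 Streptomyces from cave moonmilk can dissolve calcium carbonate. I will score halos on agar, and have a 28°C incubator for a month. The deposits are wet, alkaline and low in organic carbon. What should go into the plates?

In picking a recipe, I am deciding how easy life will be, and traits that emerge under hardship can vanish with it. Sugar, tempting as a source of acid, could be my quiet cage or sheltered tank. A missing halo would then mislead me as the normal-looking animals do, and I would undercount.

The resemblance supplies no mechanism. It is simply known that glucose can suppress clearing by cave Streptomyces on minimal agar, although it promotes clearing on dilute nutrient agar. Sugar in every plate might cost me most dissolvers. I will spot everything on sugar-free minimal agar with 2 g/l CaCO₃, and on the same agar with 5 g/l glucose, scoring growth and halos separately at four weeks.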